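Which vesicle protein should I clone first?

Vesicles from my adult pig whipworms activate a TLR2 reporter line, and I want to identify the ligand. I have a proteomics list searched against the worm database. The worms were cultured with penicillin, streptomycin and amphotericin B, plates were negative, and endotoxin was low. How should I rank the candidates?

Ranking now could assign a bacterial signal to a worm protein. Mycoplasma can survive those drugs, escape both checks, co-purify with vesicles and activate TLR2.

Test your saved medium by mycoplasma PCR. Then prepare fresh vesicles, adding ciprofloxacin to your mixture at 10 µg/mL during washing and 5 µg/mL for the entire culture. Keep only daily harvests that are individually negative by PCR and agar. These doses are unvalidated for whipworms, so compare treated and untreated worms for mycoplasma, movement and vesicle activity. Start cloning only if clean preparations still activate the reporter.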